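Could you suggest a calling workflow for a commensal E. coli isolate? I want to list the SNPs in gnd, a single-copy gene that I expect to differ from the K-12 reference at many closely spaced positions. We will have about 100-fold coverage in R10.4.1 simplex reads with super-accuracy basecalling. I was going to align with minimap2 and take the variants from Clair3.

Even deep, accurate nanopore reads can leave real SNPs uncalled when dense differences fall within long, similar repeats, as happens with Clair3 in one E. coli repeat pair. Your gene occurs only once, however, and Clair3's standard calls remain appropriate in single-copy sequence even where variants are crowded together. You have no need to sort reads by their flanks or bring in a second caller. Align to the whole K-12 genome, run Clair3 with the model for your basecaller, apply your usual filters and report the SNPs within gnd.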